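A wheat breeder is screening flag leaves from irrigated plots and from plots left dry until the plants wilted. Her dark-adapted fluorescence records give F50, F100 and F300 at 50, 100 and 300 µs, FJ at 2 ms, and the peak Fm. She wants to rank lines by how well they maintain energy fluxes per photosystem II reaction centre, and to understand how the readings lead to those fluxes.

Fluorescence rises as centres close. For independent centres, the rise towards FJ is approximately exponential. Since 50–100 µs is one fifth of 50–300 µs, the fraction completed at 100 µs should be WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5).

Connected centres hand excitation to open neighbours, so the observed fraction, W = (F100 − F50)/(FJ − F50), falls short. With a fraction B closed, the model gives relative variable fluorescence V = B/[1 + C(1 − B)].

Rescaling to the J step, where VJ = (FJ − F50)/(Fm − F50), and taking WE as relative closure gives W = WE/[1 + C × VJ × (1 − WE)]. Hence C = (WE − W)/[VJ × W × (1 − WE)].

Near the origin, V ≈ B/(1 + C), so the slope M0 = 4(F300 − F50)/(Fm − F50) understates closure. Trapping, M0/VJ, and the other three standard fluxes are proportional to that slope. Multiply them all by each trace's own 1 + C.

Wilting can sharply reduce connectivity, making uncorrected fluxes rise without any real gain. She should therefore test both versions and flag rankings that change. This model is debated and sparsely tested, so she should check it against chlorophyll and CO₂ gain per absorbed photon.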